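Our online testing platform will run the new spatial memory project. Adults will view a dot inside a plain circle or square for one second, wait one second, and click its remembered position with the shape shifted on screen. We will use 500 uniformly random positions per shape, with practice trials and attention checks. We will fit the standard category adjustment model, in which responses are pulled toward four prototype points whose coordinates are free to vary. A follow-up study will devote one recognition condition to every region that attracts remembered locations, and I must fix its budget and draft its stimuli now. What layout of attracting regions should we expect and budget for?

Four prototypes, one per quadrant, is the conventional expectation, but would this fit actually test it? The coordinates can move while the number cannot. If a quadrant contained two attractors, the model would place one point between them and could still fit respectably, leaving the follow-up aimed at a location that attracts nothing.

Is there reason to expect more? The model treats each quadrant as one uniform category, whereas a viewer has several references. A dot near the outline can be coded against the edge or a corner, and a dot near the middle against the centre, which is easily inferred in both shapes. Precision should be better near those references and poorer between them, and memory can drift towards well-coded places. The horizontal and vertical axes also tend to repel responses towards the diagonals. Do those references tell me how many regions to pay for? They do not, because neighbouring influences could merge, stay separate or stretch along the outline. I need an estimate of the whole density. Would 500 positions, each reproduced once, provide it? Probably not, since the biases are small and the responses could still look almost uniform. Serial reproduction, in which one participant's answer becomes another's stimulus, amplifies whatever pull people share.

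Here reasoning ends and a limited amount of experimental evidence takes over. The resulting maps generally contain more modes than the quadrant account allows, with graded concentrations toward edges and vertices. No count holds across all viewing times and smoothing choices.

My advice is to plan for more than four regions and leave the number of conditions open until a pilot has mapped them. Take about 500 chains per shape through about 20 iterations under your viewing conditions. Check that they have settled, and retain only peaks that replicate across halves of the chains and different smoothing. I am reasonably sure of that broad layout, but its details need measuring.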